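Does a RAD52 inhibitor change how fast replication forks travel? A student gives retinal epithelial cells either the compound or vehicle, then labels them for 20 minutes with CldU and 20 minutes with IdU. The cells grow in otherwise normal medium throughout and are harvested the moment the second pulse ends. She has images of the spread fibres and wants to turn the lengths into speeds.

A fork moving at speed v for time t labels a length L = vt. That stretch stains wherever at least one labelled strand remains. If a prolonged stall then lets nucleases remove one strand of a reversed arm, L looks unchanged, and revealing the loss requires S1 nuclease before spreading.

These cells were never stalled and were collected immediately, so L simply records distance travelled. Use the existing images. Convert IdU lengths in dual-labelled fibres to kilobases with your spreading calibration, calculate v = L / 20 minutes, and compare treatments.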